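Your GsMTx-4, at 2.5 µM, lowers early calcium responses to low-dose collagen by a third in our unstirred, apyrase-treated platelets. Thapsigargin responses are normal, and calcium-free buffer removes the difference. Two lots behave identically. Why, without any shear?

My best bet is that GsMTx-4 is reducing P2X1 signalling, since at 2.5 µM it can partly inhibit platelet P2X1 calcium responses without any applied force. Low-dose collagen releases ATP, which drives early calcium entry through P2X1, and apyrase protects that receptor from desensitisation. That would also explain why the difference needs external calcium. Your controls argue against a bad lot or impaired store-operated entry.

The quickest test is α,β-methylene ATP (about 1 and 10 µM), with and without peptide, in external calcium. A smaller spike supports P2X1 inhibition. Then repeat collagen with P2X1 removed, using about 1 µM NF449 or predesensitisation with 0.6 µM α,β-methylene ATP before adding calcium. If the peptide has no further effect, you have your explanation.

If P2X1 responses are intact, consider these:

- ATP secretion may be reduced, which luciferin-luciferase will show.
- Platelets pulling on collagen fibres could activate Piezo1 without shear. Persistent inhibition with soluble CRP-XL would argue against that.
- TRPC6 is activated by diacylglycerol downstream of collagen and is a GsMTx-4 target in other cells, though it seems to be spared in platelets at this dose. Test OAG-evoked entry and see whether a TRPC6 inhibitor removes the peptide's effect.

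Keep apyrase and the time since washing constant, because P2X1 responses fade readily. For later shear experiments, titrate the peptide down to look for a concentration that spares this static response, or compare NF449 plus peptide with NF449 alone. P2X1 also supports thrombus growth in whole blood, so comparing with vehicle alone can overstate the mechanosensitive contribution.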